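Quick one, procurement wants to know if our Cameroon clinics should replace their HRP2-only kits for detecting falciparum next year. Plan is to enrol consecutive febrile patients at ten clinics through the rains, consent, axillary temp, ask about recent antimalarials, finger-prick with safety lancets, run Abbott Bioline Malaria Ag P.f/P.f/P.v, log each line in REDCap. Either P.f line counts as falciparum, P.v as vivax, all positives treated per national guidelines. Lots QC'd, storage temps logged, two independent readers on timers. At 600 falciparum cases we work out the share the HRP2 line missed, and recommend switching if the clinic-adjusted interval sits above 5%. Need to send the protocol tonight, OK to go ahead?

The number we give procurement rests on patients whose HRP2 line is blank while their falciparum LDH line shows, so let's work out who lands in that group. At 5% of 600, it is only about 30 people, and a dozen misclassified patients could swing the decision.

Damaged kits and misread lines are reasonably covered by lot checks, temperature logs and two timed readers. HRP2 lingers for weeks after treatment, so some cleared infections will pad the denominator, but the antimalarial history lets us gauge that. Parasites lacking HRP2 may still trigger the line through HRP3, which is acceptable here because those patients get diagnosed.

Now we trace the LDH back to its source. It could come from falciparum with hrp2/3 deletions, but Cameroon also has P. malariae and P. ovale, which make their own LDH and no HRP2. Neither has a line on this cassette. If their enzyme cross-reacts with the falciparum LDH line, or a patient's blood binds nonspecifically, we record a falciparum case missed by HRP2 when that line was correctly negative. Results on this cross-reaction differ between labs. Both readers would agree, and clinic adjustment would not remove the error. The usual 5% switching threshold concerns misses caused by deletions, which the cassette alone cannot establish.

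We can also lose true cases. The LDH line is less sensitive, so a low-density infection with deletions may leave every line blank and drop out altogether. We cannot assume these errors cancel, and with all the blood going into the cassette, nothing remains to check.

I am fairly confident the plan risks a wrong purchasing decision, so send it tonight with one addition: consented dried blood spots from the same finger-prick for molecular confirmation. We would run species PCR and hrp2/3 typing on all falciparum LDH-only cases, plus a sample of HRP2-positive and all-negative patients, then apply the threshold to confirmed falciparum missed because of deletions.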